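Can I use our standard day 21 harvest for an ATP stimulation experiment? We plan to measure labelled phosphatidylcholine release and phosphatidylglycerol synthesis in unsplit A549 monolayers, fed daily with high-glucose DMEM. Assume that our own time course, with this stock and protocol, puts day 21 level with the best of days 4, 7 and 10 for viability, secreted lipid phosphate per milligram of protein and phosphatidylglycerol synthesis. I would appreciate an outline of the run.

Yes, keep day 21.

A three-week harvest is a problem when unpassaged A549 cells grow in low-glucose DMEM, with feeds every few days and a serum-free finish. There, secretion per unit protein tops out near day 7, and hardly any phosphatidylglycerol is being made by day 25. Those cultures can look convincingly mature even while many of the cells die, so appearance alone would never justify waiting.

Your case rests on the time course you describe. It covers viability, lipid output and, separately, phosphatidylglycerol synthesis, under the protocol you will actually use. If all three hold up, you have met the requirements for a late harvest. You don't need to establish whether the glucose, the daily feeding or something else is responsible.

Run the experiment like this:

1. Seed replicate ATP and vehicle dishes at your usual density, along with matching wells that will receive no isotope.
2. Feed daily with the same high-glucose medium. Keep the serum schedule unchanged too, so that your time course still applies.
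3. On day 19, begin the 48-hour labelling. Carbon-14 acetate at 0.5 µCi/mL in your usual labelling medium is suitable.
4. Add ATP or vehicle so that the stimulation ends at the day 21 harvest, with identical collection intervals in both groups.
5. Collect the medium, spin out floating cells, and harvest the monolayer separately, saving a portion for a protein assay.
6. Extract and separate the lipids. Count phosphatidylcholine in the medium and phosphatidylglycerol in the cells, and divide each by cell protein.
7. Stain the isotope-free wells with annexin V and propidium iodide, because any injury from the treatment could release membrane lipid.

Repeat with independent seedings, and compare ATP with vehicle on day 21 as you intended.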